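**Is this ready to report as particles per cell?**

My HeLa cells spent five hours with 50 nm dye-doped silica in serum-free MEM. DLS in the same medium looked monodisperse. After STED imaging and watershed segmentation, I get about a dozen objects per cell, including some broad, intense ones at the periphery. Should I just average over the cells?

That average would misstate uptake, because the broad objects are probably surface agglomerates holding many particles each. Silica can form these on cells in serum-free medium however good DLS looks. They saturate the photodiodes and leave watershed no minima, while dimmer excitation hides single particles.

Expose new cells to stock freshly diluted in MEM with 10% fetal bovine serum, starting near 11 µg/mL. Judge dispersion on an exposed coverslip, reducing the dose if clumps persist. Once spots are distinct, count those entirely inside cells and report them as objects internalised with serum present.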